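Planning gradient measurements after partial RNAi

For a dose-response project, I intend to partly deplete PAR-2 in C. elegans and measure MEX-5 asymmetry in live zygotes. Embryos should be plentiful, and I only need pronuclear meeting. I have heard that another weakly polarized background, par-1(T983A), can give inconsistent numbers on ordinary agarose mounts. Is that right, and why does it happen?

Yes, par-1(T983A) zygotes can give variable results when compressed between pad and coverslip. Conceivably the squeeze disrupts polarity while it is developing, but an embryo mounted young is also dissected young, and that handling, the buffer or the imaging might be what matters. The error has no dependable direction, and identically treated controls need not remove it.

Whether your knockdown shares the sensitivity is something to check. Mount treated and control zygotes before or during pronuclear migration, on pads and with spacers thicker than the embryo, then compare gradient averages and variability at meeting. An effect exclusive to pads suggests compression. An effect in young embryos regardless of support suggests handling or time away from the mother.

With scarce material I would do that first, but you can afford to discard embryos as a precaution. Look in transmitted light directly after covering, and require the maternal pronucleus to be on its way to the paternal one. Simply spotting both is insufficient. Skip anything younger or questionable before opening the fluorescence shutter, and use that rule at every dose, controls included.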